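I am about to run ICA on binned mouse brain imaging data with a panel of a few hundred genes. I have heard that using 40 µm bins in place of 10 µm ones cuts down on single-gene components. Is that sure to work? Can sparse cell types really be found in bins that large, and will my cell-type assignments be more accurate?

Yes, 40 µm bins can sharply reduce single-gene components in this kind of data, from roughly a third to under a tenth. And yes, microglia, astrocytes and endothelial cells are recoverable at that width, along with anatomical regions. The evidence is too narrow to promise those proportions for every section.

Better accuracy has not been demonstrated, and neither has 40 µm as the ideal width. Most widths between 20 and 90 µm are usable, and most of the reduction arrives by 20 µm. Larger bins also blur the map, and some gene lists will still be short.

Should you need more resolution, run one section at 10, 20 and 40 µm with everything else unchanged. Count the components where exactly one gene has an absolute loading z-score of 3 or above. Then make the actual choice by reading the genes and maps, taking the finest width at which your sparse cell types retain several coherent markers and the clusters are still intelligible. Without that need for resolution, go with 40 µm.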